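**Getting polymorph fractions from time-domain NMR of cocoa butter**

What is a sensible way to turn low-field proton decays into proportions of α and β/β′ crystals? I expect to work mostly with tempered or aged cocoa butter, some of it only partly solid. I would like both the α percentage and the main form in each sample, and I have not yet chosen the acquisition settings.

**Best answer**

People normally fit a Gaussian, one fixed damped sinc and a liquid term, but in β/β′-rich butter this yields phantom α, roughly a fifth of the signal. At about one-third solids, even the main form can come out wrong.

Restricted distributions remove most of it. Follow about 100 µs of free induction decay with CPMG echoes covering the liquid, and fit everything using only non-negative amplitudes:

- Model α as exp[−½(t/T)²], with 20 evenly stepped T values across 11–13 µs.
- Model β/β′ as exp[−½(Bt)²]·sin(At)/(At), with 40 evenly stepped A values across 0.145–0.190 µs⁻¹. Refine B from 0.06 µs⁻¹, then hold it.
- Supply 100 log-spaced exponentials apiece for extra β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Combine the β/β′ sets and normalise each class to the total.

The evidence is narrow (one butter, one 23 MHz instrument, 0–25 °C), and α-rich samples do not benefit. For yours, use the distributions, call the fractions semi-quantitative and check key assignments by diffraction.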